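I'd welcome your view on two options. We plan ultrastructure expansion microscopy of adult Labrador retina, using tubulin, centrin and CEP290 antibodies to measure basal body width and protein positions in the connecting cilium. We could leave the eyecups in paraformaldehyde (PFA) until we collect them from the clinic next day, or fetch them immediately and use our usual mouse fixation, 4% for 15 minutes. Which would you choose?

Carrying a short fixation into a new species does make me pause, because delicate parts can fall apart even when sturdy ones hold. In dog this happens to outer segments, probably because their membrane stacks are insufficiently stabilized. Anyone imaging those should use 4% PFA for 3 hours and then 2% for 24 hours, which preserves them better and still allows fourfold expansion.

For that to matter, though, outer segments must be among your targets. Everything you list lies in the basal body or connecting cilium, and brief fixation is adequate for both in dog. An extra day offers these measurements no known benefit.

Fetch the eyes, fix for 15 minutes, and anchor, gel, denature and stain as you normally do.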